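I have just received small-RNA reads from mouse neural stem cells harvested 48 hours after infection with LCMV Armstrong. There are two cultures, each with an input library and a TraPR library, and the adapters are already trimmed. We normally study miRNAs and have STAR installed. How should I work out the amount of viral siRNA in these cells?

Short LCMV reads arise in at least two ways. Dicer generates products near 22 nt, while viral 5′ ends, probably those of mRNAs, yield fragments that appear largely independent of Dicer. These typically consist of a non-templated G plus 19 terminal bases, but longer versions enter the siRNA size range. TraPR retains them, so both your library types need the following treatment.

1. Build one reference containing mouse and both complete viral segments. Check whether the viral entries already include the extra G, which would make it look templated.
2. Align reads of 18–32 nt in local mode with splicing off. Require at least 16 matched bases, cap the mismatch fraction at 0.1, and zero the length-scaled score and match thresholds. Count each multimapper once, since the termini are similar. End-to-end mode would discard overhanging reads or treat the G as a mismatch.
3. Accept at most three soft-clipped bases, and measure length with those bases included.
4. List the commonest viral reads with their position, strand, length and added bases.
5. Flag those beginning at either end of L or S with a non-templated 5′ G. For reverse-strand records, look for a trailing C. This is the decisive step. Leave all other terminal reads in, because masking the ends would discard many likely siRNAs.
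6. Sum unflagged 21–23-nt reads from both strands, multiply by 1,000,000, and divide by host miRNA reads. Give a second value that includes flagged reads of those lengths.

Then check that both strands peak near 22 nt. If they do not, describe the count as candidate siRNA-sized reads. Examine phasing by counting 5′ positions modulo 22 per strand, for whole segments and for the terminal 100 nt, where the signal is less diluted. Make sure one abundant sequence is not responsible.

The filter is a precaution based on few replicates and may remove some true siRNAs. Your two values show its influence, and Dicer-deficient cells would help test it.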